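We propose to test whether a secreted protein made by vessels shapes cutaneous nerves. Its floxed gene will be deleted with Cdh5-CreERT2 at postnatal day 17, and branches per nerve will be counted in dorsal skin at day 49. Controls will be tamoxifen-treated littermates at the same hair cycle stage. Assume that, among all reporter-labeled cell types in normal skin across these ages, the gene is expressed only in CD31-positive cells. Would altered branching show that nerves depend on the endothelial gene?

Branch counts in a conditional knockout reflect the loss of a gene product from whichever cells both recombine and normally make it. In dorsal skin, Cdh5-CreERT2 reaches the perineurial wrapping of nerve bundles along with the endothelium. When both populations express and lose a gene, a nerve phenotype can be assigned only to Cdh5-expressing cells until another driver separates them.

For our gene, expression among labeled cells is confined to the CD31-positive population. Perineurial cells are CD31-negative, as are any labeled Schwann or mural cells, so recombination in them removes nothing they were making. The ordinary endothelial interpretation therefore applies, and no additional cross is needed.

We will confirm deletion in sorted endothelium and count branches with genotypes concealed. Each mouse will contribute one mean value for branches per nerve. We will then estimate the difference between knockouts and controls, with a confidence interval, accounting for litter. If branching differs, we will conclude that normal nerve patterning requires this gene in endothelial cells.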